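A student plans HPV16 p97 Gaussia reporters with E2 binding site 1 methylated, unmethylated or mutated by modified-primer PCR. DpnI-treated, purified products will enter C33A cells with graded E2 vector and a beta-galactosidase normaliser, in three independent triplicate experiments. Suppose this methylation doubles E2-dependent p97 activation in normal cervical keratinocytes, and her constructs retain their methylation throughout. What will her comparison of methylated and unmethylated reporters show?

Let's draw E2 dose along the bottom and Gaussia divided by beta-galactosidase up the side. We're given that methylation doubles E2-dependent activation in normal keratinocytes and that the marks stay put, so we need to ask whether her assay loses anything that effect requires.

We should start with the cells. C33A is a cancer line, and if the effect needed a partner protein found only in normal keratinocytes, our two curves could collapse together. But C33A is cervical and epithelial, supports E2-dependent transcription, and carries no HPV to supply competing E2 or binding sites. She provides both the regulatory DNA and E2 herself. A general difference in transcriptional activity acts on both reporters and largely cancels. To erase the contrast, the line would have to lack something specific to the methylated site, and nothing here points to that. A change in the size of the effect is more plausible than its loss.

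Next we look along the dose axis. Site 1 is the distal, high-affinity site associated with activation. As E2 rises, it also fills the sites beside the promoter and represses p97. A single high dose could therefore hide the effect, but her titration should cover the activating range. We might also recall that methylation can weaken binding by purified E2, but our premise already gives us the net result in cells, which is stronger activation.

So we draw the methylated curve above the unmethylated one, with roughly twice the E2-dependent activation at low to moderate E2, though the factor needn't be exactly two. The curves should lie close together without E2, and both may fall at the highest doses. The site 1 mutant should show little of that activation. Her comparison will most likely reveal the enhancement present in normal keratinocytes.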